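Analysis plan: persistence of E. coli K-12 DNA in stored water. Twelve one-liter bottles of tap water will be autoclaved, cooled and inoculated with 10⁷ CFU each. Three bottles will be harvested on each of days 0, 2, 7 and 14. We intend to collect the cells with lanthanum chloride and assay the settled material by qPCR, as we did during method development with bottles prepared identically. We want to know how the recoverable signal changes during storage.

The natural first choice is to keep the existing lanthanum protocol, and that is appropriate here. The protocol becomes doubtful when it is developed in autoclaved tap water and then applied to non-autoclaved tap water. Capture can then collapse, probably from insufficient alkalinity, and adding 20 mM sodium bicarbonate beforehand greatly improves it. Every bottle in this experiment is autoclaved, just as in development, so that change of water never occurs and no supplement is planned.

We will add 2 mL of 100 mM lanthanum chloride to each bottle, mix for 20 minutes and allow 60 minutes for settling. After removing the upper 900 mL, we will homogenize the remainder and extract DNA from both phases.

Capture will be reported as the copies in the floc phase divided by the copies in both phases together. If either phase is negative, capture will be recorded as undetermined. A directly extracted portion of the inoculum will provide the reference for overall recovery. We will plot log copies recovered against storage day, showing each bottle separately.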